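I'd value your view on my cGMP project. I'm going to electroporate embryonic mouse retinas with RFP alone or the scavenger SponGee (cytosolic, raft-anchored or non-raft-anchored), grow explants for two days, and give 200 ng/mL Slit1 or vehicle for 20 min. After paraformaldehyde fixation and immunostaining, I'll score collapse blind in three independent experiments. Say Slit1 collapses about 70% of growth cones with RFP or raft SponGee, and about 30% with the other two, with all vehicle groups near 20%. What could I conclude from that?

The obvious reading is that Slit1 needs cGMP outside rafts to collapse these growth cones. It adds about 50 percentage points of collapse in controls and only about 10 with the cytosolic or non-raft scavenger, so roughly 80% of the response is gone.

What could undo that? If the constructs simply made axons sick, I'd expect baseline collapse to change, but every vehicle group sits near 20%. Putting a bulky protein on the membrane doesn't explain it either, since the raft version leaves the response intact and the soluble one blocks it. The raft version could be a weaker buffer if it were poorly expressed, but it carries the same binding domain, and you'll see its fluorescence in the growth cones you score. With comparable signal, location is the natural explanation.

So the reading holds. If the three experiments agree, you can conclude that Slit1-induced collapse depends largely on cGMP signalling accessible at the non-raft membrane, and that buffering cGMP at rafts does not prevent it.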